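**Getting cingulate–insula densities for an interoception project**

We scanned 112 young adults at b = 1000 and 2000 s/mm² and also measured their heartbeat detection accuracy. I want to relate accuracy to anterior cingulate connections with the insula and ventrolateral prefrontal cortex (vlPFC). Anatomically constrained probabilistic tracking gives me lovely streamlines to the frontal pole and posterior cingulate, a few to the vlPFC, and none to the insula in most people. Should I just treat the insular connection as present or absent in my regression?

**Best answer**

Divide each orientation amplitude by its across-subject standard deviation in the deep frontal white matter, then track again before running any regression. Your zeros are probably false negatives. These lateral fibers must cross large front-to-back bundles that dominate the orientation distributions and steer streamlines away. Confirm that dominance by viewing the distributions beside your seed.

Draw a template mask of the white matter where the routes cross the cingulum, forceps minor and anterior thalamic radiation. Register everyone, including orientations, and sample a few hundred shared directions. Calculate SD(v,d) across people for every voxel and direction, then apply F′(v,d) = F(v,d)/SD(v,d) inside each native-space mask. Faint orientations that people share gain weight.

Flooring tiny deviations and restoring each voxel's total amplitude are sensible, though untested, precautions. In MRtrix, refit spherical harmonics. Leave your tracking settings alone.

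Look for selective insular and vlPFC gains, and use deterministic tracking to verify the turn through the extreme capsule. There is no human ground truth, and the benefit with multi-tissue deconvolution is unknown, so publish both analyses.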